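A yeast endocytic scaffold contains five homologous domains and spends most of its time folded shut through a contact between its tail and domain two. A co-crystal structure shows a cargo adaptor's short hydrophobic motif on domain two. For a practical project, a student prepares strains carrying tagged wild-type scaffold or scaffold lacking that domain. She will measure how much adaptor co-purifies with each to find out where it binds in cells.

**1. Which strain should yield more adaptor?**

Favour the deletion if the other domains can recognise the motif. Below saturation, recovery scales roughly as Σ(accessible fraction / dissociation constant). Predicting a loss assumes that the other terms stay fixed, but removing the tail's docking site may enlarge them all. Wild-type may be the weakest sample. No general size of increase is established.

**2. How can she locate the sites?**

She should use short fragments, which escape closure. She can shortlist domains with AlphaFold Multimer, seeking low interchain predicted aligned error and agreement among five models, after confirming that it distinguishes a known binder from a non-binder. She then tests domain two, the shortlist and a predicted negative by pulldown.

**3. What would make an increase convincing?**

It should persist over at least three experiments, normalised to captured scaffold and compared with tag alone. It should disappear when the adaptor's motif is deleted. Claiming that the scaffold opened also requires testing an independent activating mutation, both alone and combined with the domain deletion.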